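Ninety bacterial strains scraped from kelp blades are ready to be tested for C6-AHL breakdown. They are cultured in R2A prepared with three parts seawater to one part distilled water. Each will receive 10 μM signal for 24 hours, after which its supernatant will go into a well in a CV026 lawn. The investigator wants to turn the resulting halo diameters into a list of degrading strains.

Each diameter arises from signal that survives incubation, diffuses through agar and induces pigment. The response lost therefore combines the effects of the bacteria and of their surrounding liquid.

To isolate the bacterial effect, take D = incubated cell-free halo diameter − sample halo diameter, counting no halo as zero. Seawater R2A alone can bring the first term to zero. Active and inactive strains then give identical blank wells, and D carries no information.

It follows that the incubation needs a liquid that preserves the control halo, although growth can remain in R2A. Phosphate-buffered saline (PBS) serves, once checked without cells. Thus, pellet 0.5 mL of grown culture, wash off the medium, and add 0.5 mL of PBS with 10 μM C6-AHL. Shake samples and cell-free tubes, with and without signal, for 24 hours at 30°C. Because alkali also inactivates AHL, confirm a pH below 7.5 before plating equal supernatant volumes.

With a strongly purple control, a clearly positive D now identifies a candidate. Heat-killed cells then test for adsorption, and mass spectrometry verifies depletion.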